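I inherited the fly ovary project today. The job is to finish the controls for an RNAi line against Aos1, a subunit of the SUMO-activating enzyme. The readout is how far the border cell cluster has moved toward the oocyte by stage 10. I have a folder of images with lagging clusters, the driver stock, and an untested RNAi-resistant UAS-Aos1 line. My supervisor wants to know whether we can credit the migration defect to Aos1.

My first thought is to cross in the resistant line and score it. But what would I conclude if nothing improved? Aos1 works only with Uba2. The RNAi isn't aimed at Uba2, yet the cells might lack enough free Uba2 to accommodate the Aos1 I add. I could end up blaming off-targets for an assembly problem.

So I need UAS-Uba2 too, and I should start building the double stock now. Under the same driver, I'll combine the RNAi with a neutral transgene, resistant Aos1, Uba2, or both, keeping the number of UAS insertions equal. I also need a control hairpin, plus Uba2 and the pair without knockdown to see whether excess enzyme disturbs migration.

I'll compare stage-matched clusters with both the knockdown and the control, using the weakest Aos1 expression that fully rescues alongside Uba2. If only the double works, that supports specificity, and Uba2 RNAi should give similar lagging.

I don't know that this enzyme needs such help, as the precedent is slim. Blotting soluble and total Aos1 in cultured cells, with and without Uba2, should give me an early hint.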